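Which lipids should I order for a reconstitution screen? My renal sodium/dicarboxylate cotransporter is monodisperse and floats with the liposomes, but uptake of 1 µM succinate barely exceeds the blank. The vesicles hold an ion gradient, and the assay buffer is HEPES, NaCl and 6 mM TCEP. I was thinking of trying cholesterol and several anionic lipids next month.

Your 6 mM TCEP stands out: it is a tricarboxylate in 6,000-fold excess over succinate. Bulky as it is, that much can shut down a dicarboxylate transporter, so every lipid mixture might fail alike.

Before ordering, exchange your vesicles into reductant-free buffer. Measure initial uptake with nothing added, 0.5 mM TCEP, 6 mM TCEP and 6 mM β-mercaptoethanol, holding pH, sodium and potassium constant. The precedent is one bacterial protein, so yours needs this test. If activity returns, drop or replace TCEP, then decide whether you still need new lipids.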